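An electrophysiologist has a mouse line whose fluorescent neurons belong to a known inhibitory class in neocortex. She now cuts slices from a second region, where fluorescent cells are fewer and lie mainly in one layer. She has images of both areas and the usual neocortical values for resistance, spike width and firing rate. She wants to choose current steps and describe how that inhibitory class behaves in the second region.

A cell enters her sample only if it expresses the transgene. Let n(k) be the local density of cell type k, and p(k) its probability of being labeled. The visible density is D = Σ n(k)p(k), and type k contributes the fraction n(k)p(k)/D.

Borrowing neocortical values assumes that these fractions stay fixed. Yet p(k) depends on gene regulation, which can vary by region. A small D could mean fewer of the usual cells, or labeling of another type. Widening the expected range cannot distinguish these cases, but the following steps can.

1. Estimate the intended class's density and laminar position independently, using a broad Cre reporter or immunostaining. A mismatch with her line is a warning, though it proves no physiological difference.

2. Since the type is unknown, so is its resistance R. Measure it and apply ΔI = ΔV/R. G42 cells are around 65 MΩ in neocortex but 450 MΩ in piriform cortex, where they are adapting cells and 10 pA gives 4.5 mV. Such cells need 5–10 pA passive steps and about 10 pA increments near rheobase. Sample 1 ms spikes at 20 kHz, and narrower ones faster.

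3. Poor technique should affect both regions, so record labeled neocortical cells in the same slices. Normal firing there makes an artifact unlikely.

4. The whole class might differ locally, so record Cre-labeled cells in the second region. This is the decisive comparison. Measure resistance, time constant, rheobase, half-width, maximum rate, sag, last/first interspike interval ratio and interval variability. Standardize each across cells as z = (value − mean)/SD, then cluster by Ward's method. If reporter cells group separately, they cannot represent the class.

5. Firing does not establish molecular identity, so stain for the class marker.

The piriform figures rest on limited evidence from young mice, and she should measure her own before relying on them.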